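A hasty reader of a blot might declare that a redesigned plant immune receptor still recognises its old target, because the two still come down together. Yet the target triggers no immunity, and comes down even when the recognition domain is deleted. Other parts of the receptor sustain the association. Seeing that proteins are together does not tell you what holds them there.

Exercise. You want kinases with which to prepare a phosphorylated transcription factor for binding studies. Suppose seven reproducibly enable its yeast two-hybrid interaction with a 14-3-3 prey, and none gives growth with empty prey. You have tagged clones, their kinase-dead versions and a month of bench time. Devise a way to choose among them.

Solution. The screen detects association, however it comes about. If two kinds of contact can each produce a signal, eliminating one leaves the signal standing and makes that contact look irrelevant.

Inactivating a kinase resembles deleting the recognition domain. What remains may still connect the partners, especially as 14-3-3 binds many kinases. Such bridging is the probable reason that some dead mutants support growth. Excluding those hits could throw away a useful enzyme, since one kinase can both bridge and phosphorylate.

Record them as "activity not required in yeast; phosphorylation undetermined". For all seven, co-express the factor in mammalian cells with active kinase, dead kinase or empty vector, and verify similar expression. Immunoprecipitate the factor and calculate phosphoprotein stain over total protein. From equivalent lysates, measure the fraction captured by immobilized 14-3-3. Shortlist kinases whose active form increases both values over both controls by more than replicate variation, then confirm direct phosphorylation with purified proteins.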